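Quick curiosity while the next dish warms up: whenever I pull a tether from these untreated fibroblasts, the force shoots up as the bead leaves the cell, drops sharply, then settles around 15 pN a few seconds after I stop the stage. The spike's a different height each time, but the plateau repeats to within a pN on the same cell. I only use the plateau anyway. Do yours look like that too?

That's just how a good tether pull should look. The spike is the force needed to peel membrane off the cortex and form the tube. Its height depends on the size of the patch stuck to the bead, which differs with every contact. Once you stop the stage, the viscous drag dies away and leaves the static tether force. Around 15 pN is reasonable for fibroblasts, and repeating to within a pN suggests you're getting clean single tethers.

Keep using the plateau, averaged over the same window after it settles. If a big spike ever pulls the bead out of the trap, a briefer, lighter touch usually helps. An occasional plateau at about double the usual value is probably two tethers, so just pull that one again.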